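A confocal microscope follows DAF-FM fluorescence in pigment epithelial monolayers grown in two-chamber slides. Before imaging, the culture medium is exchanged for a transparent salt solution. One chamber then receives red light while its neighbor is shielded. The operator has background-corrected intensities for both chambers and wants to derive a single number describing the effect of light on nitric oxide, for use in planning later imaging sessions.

The dye accumulates signal, so at a fixed time, shielded fluorescence is a total B(s) that depends on the solution's fuel, s. Illumination adds L(s). Hence:

100 × (exposed − shielded)/shielded = 100 × L(s)/B(s).

Normalizing does not cancel s. L can be positive with pyruvate, near zero without fuel and negative with succinate, so one number cannot be assumed to serve every solution. Include 8 mM pyruvate by default. Because evidence beyond one cell line is lacking, measure this ratio separately with pyruvate, no fuel and your intended fuel.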